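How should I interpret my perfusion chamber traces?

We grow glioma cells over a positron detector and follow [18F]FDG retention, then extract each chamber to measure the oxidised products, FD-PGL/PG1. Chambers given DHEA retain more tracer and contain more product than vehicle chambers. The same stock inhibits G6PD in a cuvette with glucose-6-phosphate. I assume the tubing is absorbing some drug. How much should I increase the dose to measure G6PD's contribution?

Keep the dose for now, because properly delivered DHEA can produce exactly this pattern, whatever the detector. Your cuvette establishes inhibition with the natural substrate, which leaves the direction of FDG metabolism open. The drug might act differently with FDG-6-phosphate, increase its supply or slow product clearance. Switching to G6PDi-1 will not settle matters, as it can raise uptake and FD-PGL/PG1 too.

Set up four lysate conditions: glucose-6-phosphate and FDG-6-phosphate, each with DHEA or vehicle. Use 0.6 mM NADP+ and 30 mM substrate, and record absorbance at 340 nm.

To answer your real question, seed chambers with control, G6PD-knockdown and H6PD-knockdown cells, even if the lysates show no FDG-6-phosphate activity. Check both proteins by western blot at roughly 72 hours. Perfuse tracer for an hour in 1 g/L glucose, then multiply the FD-PGL/PG1 fraction by uptake per cell. Attribute the product according to which knockdown lowers it. Provisionally, expect a large drop without G6PD and little change without H6PD.

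Not every lab sees the same thing, and replication is limited, so verify this in your glioma model.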